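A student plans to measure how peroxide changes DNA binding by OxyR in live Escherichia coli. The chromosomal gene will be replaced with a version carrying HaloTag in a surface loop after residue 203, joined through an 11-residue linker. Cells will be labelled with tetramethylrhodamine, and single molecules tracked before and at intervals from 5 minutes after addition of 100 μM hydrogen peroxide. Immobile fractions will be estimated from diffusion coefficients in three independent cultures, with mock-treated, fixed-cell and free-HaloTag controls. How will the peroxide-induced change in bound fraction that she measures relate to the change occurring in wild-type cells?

Inserting a tag into a surface loop works when that loop is a passive connector whose shape does not matter. In OxyR, residue 203 lies within the redox switch itself. Peroxide oxidises Cys199, which then forms a disulfide with Cys208, and the intervening segment must refold to bring them together. That rearrangement changes how the tetramer binds DNA.

Her construct puts a roughly 33 kDa domain and a linker between those cysteines. A flexible linker might permit folding and even some disulfide formation, but normal switching requires the reactivity of Cys199 and the coupling to the rest of the protein to survive as well, which is unlikely. With the native gene replaced, the cells would also induce katG and ahpCF poorly, so later mobility changes could reflect excess damage. Her controls could all look fine, because they test the tracking, and reduced OxyR also binds DNA.

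I expect little or no OxyR-specific change in bound fraction, understating the wild-type response in a way she cannot correct afterwards. She should move HaloTag to a terminus, trying the C-terminus first since the DNA-binding domain is N-terminal. Before tracking, she should compare peroxide-induced katG expression and peroxide tolerance with wild-type and oxyR deletion strains.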